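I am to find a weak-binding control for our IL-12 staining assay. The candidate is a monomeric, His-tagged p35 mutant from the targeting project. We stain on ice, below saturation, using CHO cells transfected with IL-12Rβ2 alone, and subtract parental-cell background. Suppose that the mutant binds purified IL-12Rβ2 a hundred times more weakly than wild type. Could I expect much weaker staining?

I would be predicting behaviour on cells from an isolated protein, and omitted companions can strengthen an interaction. Trimers of the synaptic protein gephyrin hold a shortened form of their partner collybistin stably with brain lipids, but not in plain buffer.

With IL-12, a p35 mutant can bind T cells well despite poor affinity for IL-12Rβ2, probably because IL-12Rβ1 catches p40. That is why mutants for antibody rescue are chosen by lost binding to cells with the complete receptor.

But that compensation needs the second chain, and these cells lack it. They offer the same receptor chain as the purified assay. Given that result, I can expect much weaker specific staining, and will use the mutant as planned.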